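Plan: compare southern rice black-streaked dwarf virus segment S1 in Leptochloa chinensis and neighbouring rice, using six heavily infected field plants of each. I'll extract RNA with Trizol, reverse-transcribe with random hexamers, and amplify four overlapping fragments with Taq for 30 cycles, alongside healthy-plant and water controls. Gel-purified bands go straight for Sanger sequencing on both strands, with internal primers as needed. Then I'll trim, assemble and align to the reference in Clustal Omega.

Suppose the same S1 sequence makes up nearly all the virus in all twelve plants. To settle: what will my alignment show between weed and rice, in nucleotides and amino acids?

A wrong answer here would be an apparent difference between weed and rice despite clean controls. Healthy-plant and water controls reveal contamination and nonspecific amplification, but cannot see miscopied bases, so the trail leads back to reverse transcription and Taq.

At roughly one error per 10,000 to 100,000 bases per duplication, Taq could leave a substantial fraction of the molecules in each band carrying a mistake. However, those mistakes are scattered across more than a thousand positions, and direct Sanger sequencing reads the whole population. At any one position, the correct base overwhelmingly dominates. To rival it, an error would have to arise at the very start of a reaction containing only one or a few templates. Heavily infected plants should provide thousands or more, which also dilutes reverse transcription errors. Sequencing individual clones would expose these mistakes, but no cloning is planned.

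A false difference could also come from poor base calls near read ends. Trimming, reading both strands and using internal primers leave little room for this, and any isolated mismatch can be checked against its traces.

The alignment should therefore show 100% nucleotide identity between weed and rice across the S1 region read, and 100% amino acid identity in the encoded polymerase. All twelve sequences may differ from the reference isolate, but they will share those differences, and rare variants within plants will remain below Sanger detection.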